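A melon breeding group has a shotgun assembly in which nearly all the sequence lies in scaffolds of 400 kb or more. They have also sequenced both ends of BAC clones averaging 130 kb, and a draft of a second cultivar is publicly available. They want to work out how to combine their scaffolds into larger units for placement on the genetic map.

A hasty build would overstate genome length if pairs skipped scaffolds, leaving interleaved chains that count each other as gaps.

A clone's ends lie one insert length, I, apart. Skipping a scaffold of length L requires an end on each side, so I must exceed L. At I/L around 4–6, skipping is routine, and intermediate links, such as order from a relative's draft, must come first.

Here I/L is at most 130/400, about 0.3, so these scaffolds cannot be skipped. Join them directly with the BAC ends, requiring two agreeing pairs, then anchor to the map.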